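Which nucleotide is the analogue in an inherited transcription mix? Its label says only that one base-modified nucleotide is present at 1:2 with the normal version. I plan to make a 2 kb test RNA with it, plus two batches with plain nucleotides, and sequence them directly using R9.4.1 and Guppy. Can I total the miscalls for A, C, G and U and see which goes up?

Best answer: Those totals can accuse the wrong base. Biotinylated C and pseudouridine both show up mostly at U.

Work site by site instead. Calculate mismatches / (matches + mismatches), then correct each site for its rate in your plain batches. I'd subtract, though the ideal correction is unsettled. Sort the sites and tally reference bases in the top and bottom hundred.

This works on the one heavily modified synthetic template it's known for, but is unreliable for 2′-O-methyls. Yours is an abundant base modification, so take whichever base is overrepresented at the top as your candidate.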